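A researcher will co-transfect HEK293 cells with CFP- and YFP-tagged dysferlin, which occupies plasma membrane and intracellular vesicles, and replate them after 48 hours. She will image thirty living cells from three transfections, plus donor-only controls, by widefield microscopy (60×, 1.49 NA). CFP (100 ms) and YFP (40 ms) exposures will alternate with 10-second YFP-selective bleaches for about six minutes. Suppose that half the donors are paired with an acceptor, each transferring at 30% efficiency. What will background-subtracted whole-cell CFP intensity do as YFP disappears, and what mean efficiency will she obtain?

Let's give every donor an unquenched brightness of one. Half emit fully and half emit at 0.70, so we start at 0.85. Destroying the acceptors takes us to 1.00, unless something else in the procedure changes the cyan signal comparably.

We can begin with the six minutes on the stage, during which vesicles move and replated cells may spread. The 1.49 NA objective has a thin focal plane, so individual vesicles will blur and sharpen. In widefield, however, defocus mostly redistributes their light, and we are summing over the whole cell. To rival our signal, roughly a sixth of the fluorescence would have to enter or leave the measurement in a consistent direction. Independent vesicle movements should instead add modest scatter, and systematic drift would also appear in the donor-only cells.

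Then we ask what else the illumination does. About 36 CFP exposures total only 3.6 seconds, and the YFP-selective light is barely absorbed by CFP. Donor bleaching of a few percent would lower our estimate by a few points, but the donor-only cells measure that loss and let us correct it.

Finally, bleaching YFP can generate a little cyan-emitting product, which donor-only cells cannot reveal. This is mainly a concern with intense laser bleaching or a large acceptor excess. With gradual widefield bleaching and broadly comparable expression, it is unlikely to approach our signal, and a YFP-only dish would check it easily.

We therefore expect CFP to rise as YFP disappears, approximately linearly with the fraction bleached, and to level off about 18% above its starting value. She should obtain a mean efficiency of (1.00 − 0.85)/1.00, or about 15%, extrapolating to zero YFP if bleaching is incomplete. That is the 30% pair efficiency averaged over paired and unpaired donors.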